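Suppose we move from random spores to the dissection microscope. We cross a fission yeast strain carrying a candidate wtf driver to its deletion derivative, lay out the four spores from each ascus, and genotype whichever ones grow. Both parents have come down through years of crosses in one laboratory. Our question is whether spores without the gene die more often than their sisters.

The usual approach trusts the pedigree and checks only the target, which leaves the other wtf genes unexamined. Gene conversion during any earlier cross could have made one a suppressor, although we don't know how often that happens. If both parents carry it, all four spores can survive despite an active driver. So before dissecting, sequence the closest paralogs in both parents, especially antidote-only ones. Use unique flanking primers, read each gene completely, and look for driver-derived changes from the reference. Then delete any suspect from both parents and compare tetrads with and without it.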